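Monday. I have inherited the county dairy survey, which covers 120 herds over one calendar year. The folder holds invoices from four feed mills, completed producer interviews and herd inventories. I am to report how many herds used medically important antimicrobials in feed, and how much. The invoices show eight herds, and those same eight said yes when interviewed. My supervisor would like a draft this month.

Eight is tempting, but how would a bag of premix bought from the vet get into this folder? No mill would bill for it. My instinct is that the interview would catch it, yet a producer may forget a week of treating coughing calves, or never think of it as medicated feed. Both sources could be missing the same herds, perhaps half of all users.

So the main job is getting prescriptions and sales records from every practice serving these farms, including handwritten prescriptions and older ones still valid. I will also call producers back about outbreaks and anything from the vet that went into feed or milk.

Then I will do the following.

1. I will link each prescription to a mill delivery, a veterinary sale or no purchase, calling it unfilled only after checking clinic sales.

2. I will work backward from deliveries too, since some may lack prescriptions. A purchase or reported use anywhere makes a herd count. Unfilled prescriptions get their own list.

3. I will calculate grams as feed kilograms × mg/kg ÷ 1000. Missing feed quantities become animals × treatment days × daily intake, assuming 2% of body weight for total dry matter, 2 kg for calf feed, or 15 g of milk replacer powder per kilogram of body weight. I will prorate to our year and divide by cow-years.

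4. I will check that durations are not just validity periods, and whether head counts mean animals present or raised annually. Producers can fill gaps.

5. I will assess agreement with Lin's concordance coefficient and Bland–Altman plots, separately for medically important drugs because ionophores swamp the totals.

I cannot simply double eight, as evidence on the gap's size is thin. Nor does buying prove feeding. If the clinic records are late, my draft will say "at least eight herds" and explain that both sources may miss veterinary sales.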